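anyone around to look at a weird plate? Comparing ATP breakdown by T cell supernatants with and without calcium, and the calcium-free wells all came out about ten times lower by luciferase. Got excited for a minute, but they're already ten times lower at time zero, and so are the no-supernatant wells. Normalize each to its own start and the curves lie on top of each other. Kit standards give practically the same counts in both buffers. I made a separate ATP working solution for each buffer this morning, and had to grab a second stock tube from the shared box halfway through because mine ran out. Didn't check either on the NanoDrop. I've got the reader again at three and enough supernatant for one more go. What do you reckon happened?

I reckon the second stock tube was ten times weaker, perhaps 10 mM instead of 100 mM, and went into the calcium-free working solution. The gap is there at time zero and without supernatant, so the cells didn't cause it, and the matching standards clear the buffer. A tenfold dilution slip is the runner-up, with a degraded shared stock a distant third.

You can sort this out before three without using any supernatant:

1. Check both stock labels and ask whoever owns the shared tube.
2. Read both working solutions at 259 nm against their own buffers. ATP's extinction coefficient is 15.4 per mM per cm, so 100 µM reads 1.54 at a 1 cm equivalent path. Below roughly 10 µM, don't trust the NanoDrop.
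3. Read the shared stock diluted to a nominal 100 µM. About 0.15 confirms a weak stock, while a correct stock with a weak working solution means a dilution slip. If everything reads correctly, suspect hydrolysis and use fresh ATP, since ADP and AMP absorb just the same.
4. Make one intermediate dilution from a single verified stock and add equal volumes to each buffer. The kit's ATP standard will do if it's concentrated enough.
5. At three, read a few no-supernatant wells in each buffer first. Commit the supernatant only when they agree within about 10%.

The overlapping normalized curves suggest that calcium made little difference to ATP loss, provided they fell faster than the no-supernatant wells. That needs confirming at matched ATP, because fractional breakdown is only independent of starting concentration well below Km.

If "calcium-free" just means none added, the supernatant may supply plenty, as RPMI contains about 0.4 mM. In that case, include wells with 1 to 2 mM EGTA and matching standards. Keep magnesium in for the luciferase, bearing in mind that it also supports CD39, so the curves may legitimately overlap again. In some soluble enzyme mixtures, EGTA with magnesium even speeds ATP loss while blocking ADP breakdown, a step luciferase doesn't measure. That varies between systems, so check ADP separately on a later batch before drawing conclusions about the whole pathway.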